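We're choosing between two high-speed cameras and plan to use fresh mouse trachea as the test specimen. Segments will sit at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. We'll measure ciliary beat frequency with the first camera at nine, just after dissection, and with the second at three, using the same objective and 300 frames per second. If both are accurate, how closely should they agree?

You are asking a living specimen to serve as a fixed standard across six hours. Whenever a standard changes between readings, its change gets booked as disagreement between instruments. Here the afternoon camera will inherit whatever the trachea has done since morning, and you should expect it to read substantially higher: around 30 Hz against the low twenties. You could end up rejecting a perfectly good camera.

The bath is adequate for keeping cilia beating. Those three ingredients sustain frequency for twelve hours without added calcium, magnesium or buffer. They do not hold it level, however, and a rise of roughly a third is normal, though unexplained. Dropping the glucose would only reverse your problem, since frequency then sinks to about 17 Hz by six hours.

Keep the solution and change the timetable. Record the same field with both cameras simultaneously through a beam splitter, or swap them within minutes, alternating which goes first. Repeat on several fields, and judge agreement only within those pairs.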